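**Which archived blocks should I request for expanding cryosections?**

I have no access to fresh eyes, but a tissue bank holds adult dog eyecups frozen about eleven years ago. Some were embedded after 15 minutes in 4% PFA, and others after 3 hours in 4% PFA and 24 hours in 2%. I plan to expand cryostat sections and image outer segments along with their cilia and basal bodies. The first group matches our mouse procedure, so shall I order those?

Request the blocks fixed for 3 hours and then 24 hours. The quick mouse fixation preserves dog cilia but leaves the outer segments severely distorted. The longer schedule protects them better, still permits roughly fourfold expansion, and works even after a decade of frozen storage.

Cut 20 µm sections, anchor and gel them, and denature in SDS for a full 90 minutes at 95°C. Expect mild outer segment damage, probably from sectioning. Assess it with rhodopsin and cone arrestin against an adjacent unexpanded section, since tubulin alone can hide it.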